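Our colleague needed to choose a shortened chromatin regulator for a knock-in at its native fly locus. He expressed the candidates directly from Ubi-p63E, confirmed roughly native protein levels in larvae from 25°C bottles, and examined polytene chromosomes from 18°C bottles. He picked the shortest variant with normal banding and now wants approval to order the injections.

The order should wait, because he has not shown normal binding at a native dose. Ubi-p63E products can accumulate to higher levels at 18°C, the reverse of GAL4/UAS behavior. Surplus protein may thus have flattered a variant that would fail as a knock-in. Support for this is confined to jointly expressed MSL1 and MSL2 at 86Fb, so he should blot his own glands from both temperatures beside wild type. Above all, he should choose using spreads from 25°C larvae, with a full-length control at equal copy number.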